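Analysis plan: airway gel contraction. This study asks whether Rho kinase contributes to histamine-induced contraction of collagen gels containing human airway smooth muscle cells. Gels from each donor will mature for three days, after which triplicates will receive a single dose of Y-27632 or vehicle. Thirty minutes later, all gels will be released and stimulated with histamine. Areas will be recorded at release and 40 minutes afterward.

Contraction that develops over days can depend on different signals at different stages, so an inhibitor given at the outset may miss a later requirement. Such cultures need separate arms first dosed during the lag. Here, a defined stimulus follows the drug by half an hour and measurement ends 40 minutes later, leaving no long lag to cover. We will therefore use the single pretreatment as planned. Contraction will be calculated as 100 × (area at release − final area) / area at release, and inhibitor will be compared with vehicle using paired donor means.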